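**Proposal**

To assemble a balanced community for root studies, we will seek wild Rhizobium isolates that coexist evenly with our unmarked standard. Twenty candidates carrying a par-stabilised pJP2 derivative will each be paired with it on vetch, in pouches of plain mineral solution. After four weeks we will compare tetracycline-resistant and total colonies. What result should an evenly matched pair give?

**Review**

Your readout assumes that an expendable addition survives a month of reproduction, yet growing populations tend to fill with members that escape such loads. HIV reporter copies decline in T cell cultures, probably because virus-expressing cells are outpaced.

A balanced pair will give half resistant colonies only if every candidate cell keeps its plasmid. At half retention, expect a quarter, and a suitable partner wrongly discarded.

Even with RK2 par genes, roughly one wild isolate in four loses these vectors readily. Please add pouches with each marked candidate alone, plate nonselectively at harvest, and patch at least 100 colonies onto tetracycline. Where retention falls short, fingerprint sensitive colonies from the pairings before calling any candidate outcompeted.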